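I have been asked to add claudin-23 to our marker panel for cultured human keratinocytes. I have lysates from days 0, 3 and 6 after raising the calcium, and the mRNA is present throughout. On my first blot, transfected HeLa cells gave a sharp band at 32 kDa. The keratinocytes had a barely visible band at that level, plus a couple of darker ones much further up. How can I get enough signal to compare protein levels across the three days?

Most people would load more lysate, lengthen the exposure and crop to 32 kDa. That could leave you measuring a minor fraction of the protein, or something unrelated. Claudins form complexes that sometimes stay intact during SDS-PAGE, so alignment with the HeLa band does not identify the native protein. In T84 colonic cells, endogenous claudin-23 can migrate at around 130 kDa. This figure depends on a single line and antibody, and keratinocytes may differ, so keep all your bands as candidates.

First, make the samples that will decide among them. Treat keratinocytes with a non-silencing shRNA or either of two independent CLDN23 shRNAs, and confirm that the transcript drops. A knockout would serve equally well. Harvest at equal confluence and on the same day after the calcium switch, so that a difference in maturation cannot imitate depletion.

Second, run these side by side on a gradient gel, with transfer conditions suitable for about 15 to 250 kDa. Leave the membrane in one piece and image all of it.

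Third, include claudin-null cells expressing claudin-23 or other individual claudins. These reveal what the antibody can bind and provide a monomer reference.

Fourth, assign as claudin-23 every band that declines with both shRNAs, however high it sits. Stain parallel cultures to see whether the signal at cell junctions declines as well. Anything that survives good depletion is probably nonspecific, even at exactly 32 kDa.

Finally, quantify the validated bands across your time course, using unsaturated images normalized to total protein. State their masses and how you lysed, reduced and heated the samples, and recheck the position if those conditions change.

For a validated upper band, apparent mass divided by 32 gives an approximate subunit count. You can describe it as consistent with an SDS-stable oligomer, although its composition would remain unknown.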